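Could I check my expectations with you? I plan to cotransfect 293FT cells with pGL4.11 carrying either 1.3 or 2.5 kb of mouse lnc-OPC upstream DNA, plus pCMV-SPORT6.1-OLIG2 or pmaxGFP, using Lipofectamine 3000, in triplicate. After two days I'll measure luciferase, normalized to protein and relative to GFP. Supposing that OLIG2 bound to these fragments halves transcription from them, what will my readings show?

Halved transcription gives halved light only if the repressor is plentiful, the reporter turns over and the two transfections are comparable.

The first risk is that OLIG2 runs out or arrives too late. A transfected nucleus holds roughly hundreds to thousands of reporter plasmids, offering perhaps ten thousand binding sites, whereas CMV expression supplies roughly a million OLIG2 molecules or more. Premixed plasmids also enter largely the same cells. Some luciferase will be made before OLIG2 accumulates, but pGL4.11 encodes destabilized luc2P, with a half-life of roughly an hour. Even allowing several hours for its mRNA to decay, little of that early output remains at 48 hours.

The second risk is unequal competition for expression machinery, which protein normalization cannot correct. The SV40 origin in pCMV-SPORT6.1 allows replication in 293FT cells, so the OLIG2 plasmid could impose an extra burden. However, pmaxGFP is itself a very strong CMV construct, and much of the burden is shared. At ordinary DNA doses, a residual difference of a few tens of percent is plausible. That would shift the ratio, but erasing the repression would take a twofold bias in favor of the OLIG2 wells.

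Both reporters should therefore give roughly 0.5 times the luciferase per unit protein of their own GFP controls, provided the signals are well above background and within the luminometer's linear range. The 1.3 and 2.5 kb fragments may differ in absolute brightness, but their fractional decreases should be similar.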